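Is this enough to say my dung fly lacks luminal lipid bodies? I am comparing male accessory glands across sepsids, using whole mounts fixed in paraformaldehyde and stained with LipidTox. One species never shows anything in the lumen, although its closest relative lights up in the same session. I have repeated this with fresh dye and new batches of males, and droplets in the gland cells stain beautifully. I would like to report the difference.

Every one of your negatives comes from a gland with its wall still closed. Fixed epithelium can keep dye out in one species even when a close relative stains well. Your cellular droplets show that dye reached the wall, the relative validates reagents and imaging, and new males bring the same wall again. For now, your result is unknown.

Nick the epithelium of more fixed glands, then stain with LipidTox at 1:50 in PBS for an hour. Nick the relative too, to verify that its bodies survive. Check in transmitted light that secretion remains, and image beside the cut. Skip detergent, which can extract lipid.

Repeat with LysoTracker Deep Red at 1:100 for an hour. It is not lipid-specific, but it checks for failure of the first dye. Also examine the lumen with differential interference contrast (DIC), ideally in living glands.

If LipidTox now labels bodies, score them present. If both dyes and DIC reveal none, report "no detectable neutral lipid structures." Conflicts stay unknown. Evidence on how common this barrier is remains thin, so let your opened glands decide.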